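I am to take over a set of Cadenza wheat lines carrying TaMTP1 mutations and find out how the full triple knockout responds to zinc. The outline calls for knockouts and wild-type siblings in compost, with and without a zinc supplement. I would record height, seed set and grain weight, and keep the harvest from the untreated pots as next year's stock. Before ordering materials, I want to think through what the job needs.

My first concern is the untreated pots. Ordinary compost holds around 40 mg/kg zinc, and that is already enough to sterilize Cadenza plants with no working MTP1. Zinc builds up to about triple the normal level in anthers and carpels, and both fail. I would get no knockout grain from either treatment, which means no grain weights and no stock. Hand pollination with wild type won't rescue them, and even a sandy soil with half the zinc yields no selfed seed.

So I need a baseline in which the knockouts set seed normally, and very low-zinc sand and perlite provides it. My order of work will be as follows.

First, I genotype while the seedlings are small. If I start from a selfed parent with only one functional allele, I should expect about one triple knockout in thirty, so ten knockouts means sowing around three hundred seeds.

Second, I wash the roots free of compost and pot the knockouts and their wild-type siblings in sand and perlite, mixed half and half by volume.

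Third, I make up the feed, with ZnSO₄ at 0.005 µM. The major salts are 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄. The rest is 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, at pH 5.8.

Fourth, I feed on Mondays, Wednesdays and Fridays right through to maturity.

The zinc may not have to be quite so low, but the regime alters the substrate and other nutrients too, so I won't improvise with it. Plants retaining a functional allele can stay in compost as insurance. I will rewrite the outline with sand and perlite as the control, add the zinc treatments on top of that, and take next year's stock from the control plants.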